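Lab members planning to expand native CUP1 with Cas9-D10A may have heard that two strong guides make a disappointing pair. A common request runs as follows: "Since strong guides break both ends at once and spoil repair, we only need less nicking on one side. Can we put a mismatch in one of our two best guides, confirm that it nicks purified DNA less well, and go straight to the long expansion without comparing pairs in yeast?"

Compare pairs in yeast before committing, and include weaker guides that target other sites. Simultaneous breakage is only one possible explanation for a slow strong pair. Position or sequence might instead decide which guides cooperate, in which case turning down nicking at the same site could gain you nothing.

1. Rank guides by the copies they add per generation when used alone. This is what "strong" means here, and it need not follow nicking activity, so a test on purified DNA cannot supply the ranking.
2. If the lab already has a productive pair, reproduce both sequences and positions exactly. The advantage belongs to that pair as a whole.
3. Otherwise, with unmodified CUP1 flanks, start from a strong guide (about 0.45–0.49 copies per generation) and a moderate one (0.15–0.21) on the opposite flank. Such a combination can run two to three times as fast as two strong guides.
4. Set up the two strongest opposite-flank guides beside it, as the benchmark to beat. Add a second weaker partner if you can, even one that barely works alone, since such a guide can roughly double a strong partner's effect. The mismatched guide may go in as an extra candidate.
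5. Include every guide singly and a non-targeting control. Use the finished strain throughout, because engineering the locus can alter solo strength.
6. Sample the starting cultures, then induce triplicates for three days, using 10 nM β-estradiol for the estradiol-inducible nickase. Record growth across dilutions so that you can count generations.
7. Measure copy number by qPCR and calculate (ending copies − starting copies) ÷ generations. Judge pairs on this figure, because exceeding the sum of two solo rates does not by itself make a pair fast.
8. Start the long expansion with the fastest pair. If no alternative beats the two strongest guides, stay with those.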